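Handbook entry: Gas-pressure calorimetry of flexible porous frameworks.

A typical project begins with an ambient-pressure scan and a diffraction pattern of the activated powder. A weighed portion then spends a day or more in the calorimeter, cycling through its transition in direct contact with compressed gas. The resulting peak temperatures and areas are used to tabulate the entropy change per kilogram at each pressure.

Most people first divide by loaded mass and compare with the fresh scan. However, gas entering the pores can lastingly change the powder within hours, well below published collapse pressures.

1. Rescan recovered powder widely at ambient pressure, because its transition may have moved tens of kelvin.
2. Quantify phases by diffraction above and below the transition, because dense or untransformed material adds mass without heat.
3. Report ΔS(total) and ΔS(total)/f, where f = 1 − w(dense) − w(untransformed), using mass fractions to correct for that dilution.
4. Test increasing exposure times on fresh portions, because evidence beyond nitrogen in ZIF-4 is lacking.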